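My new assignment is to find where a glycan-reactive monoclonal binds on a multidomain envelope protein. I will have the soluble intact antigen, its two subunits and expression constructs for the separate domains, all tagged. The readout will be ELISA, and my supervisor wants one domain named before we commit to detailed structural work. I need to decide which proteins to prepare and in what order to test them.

It is tempting to prepare domains only from a positive subunit, but I need them all. An antibody can bind the SARS-CoV-2 spike trimer and its N-terminal domain while failing on S1, which includes that domain. Hidden epitopes, altered glycans and poor presentation on the plate are all possible explanations, none proven. Nor do I know that it generalizes past the one pair of commercial fragments involved. A complete panel lets me look for myself.

First, I'll titrate against domains, subunits and intact antigen together, at the same molarity, using both direct coating and tag capture. Each domain and its subunit need a control antibody that binds both. I must remember that a good control signal establishes only that the construct is present.

If capture recovers binding to a blank subunit, I'll change format. If only a domain and the intact antigen bind, that domain stays as my lead.

Next, I'll knock out its glycan sites individually and compare each mutant with the unmutated domain. A site becomes a candidate when my antibody's binding drops and a conformation-sensitive control still binds. I should expect movement in either direction, because removing a glycan can also increase binding.

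Then I'll make the knockouts in the intact antigen. I can't skip this, because an antibody can bind an isolated region strongly and be unaffected when that region's glycans are removed from the whole protein. Such a result would challenge my assignment without showing where the epitope really is, since other glycans could be masking a contribution.

Last, I'll test competition with mapped antibodies on the intact antigen. Losing a glycan can weaken binding indirectly, so knockouts alone won't settle it.

I'll start expressing every domain now, and give my supervisor a firm name only when the intact-antigen knockouts and competition point to the same place.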